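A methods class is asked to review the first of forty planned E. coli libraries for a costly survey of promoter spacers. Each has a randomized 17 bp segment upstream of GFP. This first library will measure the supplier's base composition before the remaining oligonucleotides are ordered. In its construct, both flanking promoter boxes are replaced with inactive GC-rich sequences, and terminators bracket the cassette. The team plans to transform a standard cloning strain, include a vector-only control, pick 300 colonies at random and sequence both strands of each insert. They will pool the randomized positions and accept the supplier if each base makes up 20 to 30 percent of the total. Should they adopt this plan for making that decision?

I want to know what the supplier synthesized, but I would be reading what survived cloning. What separates those two populations, and could it move a base across the acceptance limits?

The most serious candidate is selection through expression. Spacer composition affects promoter strength, and strong transcription or abundant GFP can burden cells, so the colonies might underrepresent certain bases through no fault of the supplier. Here, though, both promoter boxes are inactive, leaving no promoter for the spacer to tune. The terminators also limit transcription entering from the vector or escaping toward its replication origin. That route is largely closed.

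Could a random insert supply its own promoter? Some AT-rich segments will resemble a minus ten box, and a few may drive expression. But they would have to be common, very unusual in composition and harmful enough to prevent colony formation. Even losing five percent of clones averaging 75 percent AT would only lower overall AT from 50 to about 48.7 percent. Modest growth differences matter less still, because each randomly picked colony counts once regardless of size or plasmid yield.

Inserts also differ in folding and melting temperature, but few 17 bp sequences will form structures troublesome enough to prevent cloning, and all share the same flanks. Empty vector is revealed by the control and by sequencing. Reading both strands makes calling errors negligible, while the fixed flanks identify the synthesized strand, so an excess of G remains distinguishable from an excess of C.

That leaves sampling. Three hundred inserts provide 5,100 bases, giving a standard error of about 0.6 percentage points at a true frequency of 25 percent. The limits are roughly eight standard errors away, so a balanced mixture will essentially never fail by chance. Pooling could hide positional differences, but randomized positions are normally made with the same mixture, and overall composition is the stated question.

I am confident that these colonies will represent the synthesis well enough for this decision. They should adopt the plan as written.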